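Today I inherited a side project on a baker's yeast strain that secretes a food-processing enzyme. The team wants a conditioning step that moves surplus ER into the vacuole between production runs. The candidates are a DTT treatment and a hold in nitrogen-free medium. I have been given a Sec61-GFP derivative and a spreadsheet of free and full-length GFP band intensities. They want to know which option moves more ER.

They are asking about transport, but the spreadsheet reflects transport followed by digestion. At around 8 mM, DTT can shut down vacuolar protease activity in this species. A vacuole full of intact reporter would look like failure, and I might recommend the wrong option.

Could I count autophagosomes? That would work in a fusion-defective fission yeast, but baker's yeast takes up DTT-induced ER whorls directly, even without Atg7. I would shortchange DTT again.

I'll image arrival instead. I need a red vacuole lumen marker and three sister cultures: untreated, 10 mM DTT and nitrogen-free, first compared at 12 hours. After background correction, my score will be vacuolar GFP / whole-cell GFP, less the untreated score. Uncut reporter still fluoresces, so it gets counted.

This score hasn't been validated, and vacuolar pH could shift it. If the decision is close, I'll check for ER inside vacuoles by electron microscopy. My recommendation will follow delivery at the tested dose and time. Cleavage gets its own column, since ER that arrives may remain undigested.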